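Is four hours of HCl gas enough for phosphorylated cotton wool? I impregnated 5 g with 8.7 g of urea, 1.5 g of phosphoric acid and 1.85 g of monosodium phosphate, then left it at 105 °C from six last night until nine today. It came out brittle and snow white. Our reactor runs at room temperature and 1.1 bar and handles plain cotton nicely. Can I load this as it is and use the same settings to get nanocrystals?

Your fifteen hours in the oven stand out, because that probably leaves over half the urea in the cotton. Plain cotton tolerates the gas, but an unwashed, partly cured batch goes black within moments and stays black after washing. Being brittle and white offers no assurance.

Return it to a ventilated oven at 105 °C in a tared dish, and weigh it a few times daily. Assuming your amounts exclude water, you began with about 17 g of solids and should finish a little above 8.35 g. Expect a steady drop for roughly a day and a half, followed by a slower one as urea's labile products break down. Take it out when the weight barely changes, usually after two to three days. Slight surface browning is normal.

Blend it, let it absorb about 6% moisture from the air, and try a small portion in the reactor. This matters because the blackening is known only qualitatively, with no established residue limit. If the portion blackens, cure the rest further. Otherwise, four hours at 1.1 bar is appropriate.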